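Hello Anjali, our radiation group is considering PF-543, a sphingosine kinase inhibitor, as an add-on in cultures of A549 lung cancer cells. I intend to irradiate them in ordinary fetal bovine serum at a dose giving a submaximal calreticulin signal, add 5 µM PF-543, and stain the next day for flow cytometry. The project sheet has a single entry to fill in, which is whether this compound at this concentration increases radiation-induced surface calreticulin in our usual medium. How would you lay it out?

A hasty write-up would turn an increase at 5 µM into a claim that both sphingosine kinases, SphK1 and SphK2, have to be inhibited. That concentration hits both and cannot tell them apart. In DLD-1 colorectal cancer cells in lipid-stripped serum, 100 nM already lifts the calreticulin response to ABT-263 plus AZD-5991 by about 40%, probably by blocking only SphK1. Anyone naming an enzyme therefore needs that low dose in ordinary and stripped serum, followed by knockdowns.

Your sheet asks only what the compound does at 5 µM in your usual medium. The experiment measures exactly that, and its answer stands whichever target is responsible.

Set up four groups: vehicle, PF-543 alone, radiation with vehicle, and radiation with PF-543. Stain without permeabilizing, and gate out cells with leaky membranes. For each independent repeat, divide the signal from radiation plus PF-543 by the signal from radiation plus vehicle. A ratio consistently above one means an increase, and the unirradiated pair shows what the compound contributes alone. Run it at 5 µM in your ordinary serum and enter that result.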